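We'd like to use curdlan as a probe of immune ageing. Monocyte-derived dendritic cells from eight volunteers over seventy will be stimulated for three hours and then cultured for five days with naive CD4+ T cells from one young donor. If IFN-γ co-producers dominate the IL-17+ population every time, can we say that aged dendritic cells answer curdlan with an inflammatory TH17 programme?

Your assay puts the dendritic cells to work before their own response has developed. Under those conditions, a signal that is merely late looks the same as one that has been lost.

Here that signal is probably active TGF-β, which limits IFN-γ but takes many hours to appear after dectin-1 stimulation. Three-hour priming gives mostly co-producers without any need to invoke age, so you could report a defect in eight people who have none.

You could claim the phenotype only for three-hour priming, because a longer wait can invert it. Prime each volunteer's cells for both 3 h and 48 h, and treat young controls identically. Test whether 20 ng/ml active TGF-β1 reverses co-production in the short arm, as it should if that is what is missing. Attribute the pattern to age only where old and young differ at matched priming times.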